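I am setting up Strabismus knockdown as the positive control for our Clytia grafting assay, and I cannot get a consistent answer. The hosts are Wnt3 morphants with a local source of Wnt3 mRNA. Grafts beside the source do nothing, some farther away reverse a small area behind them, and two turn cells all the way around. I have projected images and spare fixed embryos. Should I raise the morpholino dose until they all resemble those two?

Keep the dose for now, because your two strongest embryos are the most doubtful. Radial reorientation is what an incompletely integrated graft can produce with Strabismus intact.

1. Return to the full stacks, or image uncompressed spares, and reconstruct the actin surface with basal bodies hidden. Compare it with ungrafted ectoderm, flagging raised grafts, rosettes and smooth outlines wrapped in elongated cells.
2. Score matched control grafts identically. Report how often each group is flagged, and judge Strabismus only from flush, unflagged grafts.
3. Sort those by distance from the Wnt3 source. Proximity can mask reversal, so the nearby negatives do not show that your dose is too low.
4. Map directions from apical centroid to basal body on every side. Expect normal oral and lateral neighbours, with polarity detouring around the patch and reversing aborally. The patch itself may look nearly normal.

Your modest reversals are therefore the likeliest true positives. These expectations rest on few embryos, so check them in flat tissue by injecting morpholino and tracer into one blastomere at about the 16-cell stage.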